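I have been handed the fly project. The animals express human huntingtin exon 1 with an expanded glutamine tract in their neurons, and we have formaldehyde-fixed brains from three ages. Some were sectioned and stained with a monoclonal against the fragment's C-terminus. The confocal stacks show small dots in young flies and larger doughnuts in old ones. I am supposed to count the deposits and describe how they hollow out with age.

Before I write "hollow", I should remember that these stacks map just one epitope. A huntingtin inclusion that one clone merely outlines can be stained right through by another against the same proline-rich domain. My clone could also be skipping deposits, so both halves of the job need a second stain.

I'll start by confirming exactly where our antibodies bind. C-terminal clones, like those against the mixed segment between the proline repeats, tend to show rims and diffuse protein. Clones against the hydrophobic face of the N-terminal helix show inclusions weakly. Pure proline-repeat clones can show interiors, although they miss some inclusions and most diffuse signal.

The essential experiment is therefore our current antibody plus a proline-repeat antibody from another host, together on spare sections of each age. I'll leave out retrieval, which might change the very difference I'm after, and stain nontransgenic flies alongside. I'll try several repeat clones, because their performance varies with glutamine length and material, and one failure would tell me little.

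Then I'll draw a line through each deposit's center and plot both channels. Anything visible in either channel gets counted, and marked ringed, filled or unlabeled for each antibody.

If the second antibody fills the doughnuts, a general barrier to IgG is unlikely, and I'll write that epitope availability differs between edge and center. If every clone draws rings, I can't separate poor penetration, masking and epitope loss. A fluorescently tagged line could show protein in the middle, but not antibody access. If I can't get another antibody, I'll report only rim detection of this epitope, noting that the pattern depends on the clone and proves neither emptiness nor impermeability.

I won't convert brightness into mass or a special fold, since clustered epitopes probably let both antibody arms grip. These tendencies come from mostly qualitative work in HEK293 cells and one mouse model, with cause and relevance to toxicity unknown. In fly sections, penetration may really be limiting.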